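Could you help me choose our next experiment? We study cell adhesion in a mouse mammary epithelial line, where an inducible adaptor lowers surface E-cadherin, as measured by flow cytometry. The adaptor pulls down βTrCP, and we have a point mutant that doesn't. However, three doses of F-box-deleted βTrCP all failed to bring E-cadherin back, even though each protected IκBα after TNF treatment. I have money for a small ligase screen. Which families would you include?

Hold off on the screen, because βTrCP is still a candidate. The deleted protein can protect one substrate while never rescuing another that needs βTrCP. Your IκBα control speaks only for IκBα, and a fourth dose won't change that. The evidence for such misses comes mainly from one adaptor in human cells, so here is how to check your mouse line.

1. Express adaptor activity as E-cadherin staining without induction divided by staining with induction. One means no effect. Give every treatment and line its own uninduced sample, since the construct itself may shift the baseline.

2. Try MLN4924 and dominant-negative Cullin1. If both rescue, an SCF ligase is implicated.

3. Put most of your money into a CRISPR knockout of both βTrCP1 and βTrCP2. A single knockout or a knockdown may leave enough activity to mislead you. Sequence all alleles, subcloning mixed PCR products, as antibodies may be unreliable. Losing βTrCP2 can slow growth. If early cuts yield no clones, target the WD40 repeats, allowing for possible residual activity.

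4. Stably return each paralog to the knockout separately. This controls for clonal and off-target effects and reveals any preference, like that of HIV-1 Vpu for βTrCP2. If βTrCP is required, your ratio should drop toward one and rebound with the relevant paralog, perhaps above the parental value.

5. Run your point mutant beside the normal adaptor in every line. Their difference should vanish with knockout and reappear with restoration. Shared residual activity suggests an additional mechanism, whereas a lasting gap may mean that the mutation disturbs another partner.

6. Include a known dependent target and an insensitive protein, vary E-cadherin abundance, and measure total protein alongside surface staining. Protein spared from degradation may remain inside the cell.

Order the screen if downregulation survives a verified double knockout that rescues your known target. If βTrCP proves necessary, direct ubiquitination of E-cadherin will still need its own test.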